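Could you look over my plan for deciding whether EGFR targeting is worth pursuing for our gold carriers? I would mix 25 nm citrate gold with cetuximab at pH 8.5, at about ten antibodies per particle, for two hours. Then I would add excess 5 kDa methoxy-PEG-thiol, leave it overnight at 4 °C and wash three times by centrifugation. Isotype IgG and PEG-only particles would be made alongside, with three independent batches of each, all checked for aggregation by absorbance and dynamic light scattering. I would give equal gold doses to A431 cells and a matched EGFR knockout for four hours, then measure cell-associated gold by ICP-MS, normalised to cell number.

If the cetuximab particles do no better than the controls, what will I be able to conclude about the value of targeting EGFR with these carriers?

A negative result only tells you about targeting if the finished particles can bind EGFR, and nothing in your plan shows that they can. Absorbance and light scattering will tell you that they are dispersed, but a particle that has lost its antibody and gained a good PEG coat will pass both checks.

The cell side worries me little. A431 cells carry abundant EGFR, and four hours should be ample for binding. The knockout and isotype controls account for nonspecific association, and ICP-MS counts surface-bound as well as internalised gold, so slow uptake would not hide successful binding. Your pH is also sensible for adsorbing cetuximab.

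The weak point is what happens after adsorption. You have about ten antibodies per particle at best, attached without a dedicated linker and in mixed orientations. You then expose them overnight to excess thiol, which binds gold strongly and may displace them, though results on this differ between labs. Your washes would discard whatever came off. Any antibody that stays could be lying flat or partly buried, since a dense 5 kDa PEG layer is comparable in thickness to the dimensions of an IgG. I can't say how much activity you would lose, and this method does sometimes work, but the risk is substantial. Three batches won't protect you, because the same chemistry would fail the same way each time.

So I am confident you could conclude only that this preparation gave no advantage. You could not tell whether targeting was unhelpful or whether you had compared three kinds of essentially PEG-coated gold.

I would anchor both cetuximab and the isotype covalently through a thiol-bearing PEG linker longer than the methoxy-PEG used to fill the remaining surface. Before the cell experiment, check that the final washed particles capture labelled soluble EGFR ectodomain well above the isotype particles. If they do, and you still see no gain in cell-associated gold, you will have a fair reason to set EGFR targeting aside for this carrier design under these conditions.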